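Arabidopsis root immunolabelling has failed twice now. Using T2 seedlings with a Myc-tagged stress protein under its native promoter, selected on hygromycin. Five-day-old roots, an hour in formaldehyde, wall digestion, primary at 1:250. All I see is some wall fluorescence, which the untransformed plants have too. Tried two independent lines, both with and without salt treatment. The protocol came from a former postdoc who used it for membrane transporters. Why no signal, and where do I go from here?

My best bet is that the protein is too scarce for this protocol, since native promoters often give little signal with a Myc tag. The wall fluorescence is background, and hygromycin resistance doesn't prove expression.

Start with an anti-Myc western on roots from both lines, with and without salt, including untransformed roots and a known Myc-positive extract. Then consider these causes:

1. Expression is low or mistimed if the band is weak or absent. Check the tag's reading frame, run RT-qPCR over a salt time course (say 1, 3, 6 and 24 hours), and screen more lines. For a faint band, use tyramide amplification.
2. Antibody access is poor if an anti-tubulin control also fails. Vacuum infiltrate the fixative, use fresh Driselase, and permeabilise with 3% IGEPAL and 10% DMSO for an hour.
3. The antibody or epitope is the problem if both the western and tubulin work. Try an anti-Myc validated for immunofluorescence at 1:100 overnight at 4°C, check the secondary matches, and compare 30 minutes of fixation.

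Grow staining material without hygromycin, which stresses roots even in resistant plants. About a quarter of T2 seedlings from a single insertion will lack the transgene, so examine twenty or so. If staining still fails, make a fluorescent fusion under the same promoter and check that it complements the mutant.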